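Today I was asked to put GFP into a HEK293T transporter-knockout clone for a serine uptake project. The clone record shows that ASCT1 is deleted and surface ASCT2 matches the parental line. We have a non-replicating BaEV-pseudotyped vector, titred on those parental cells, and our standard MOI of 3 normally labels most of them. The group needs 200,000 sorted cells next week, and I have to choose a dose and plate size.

Losing a BaEV receptor would worry me if it left only human ASCT1, which supports fusion but can cut effective titre a thousandfold or more. Here ASCT1 is the one deleted. ASCT2, which accounts for the parental titre, is present at its normal level, so that titre should carry over.

I will use the standard MOI of 3. Allowing for 70% positives and 50% recovery, I need to sort about 570,000 cells. I will transduce a million in a 60 mm dish and check GFP at the sort as usual.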